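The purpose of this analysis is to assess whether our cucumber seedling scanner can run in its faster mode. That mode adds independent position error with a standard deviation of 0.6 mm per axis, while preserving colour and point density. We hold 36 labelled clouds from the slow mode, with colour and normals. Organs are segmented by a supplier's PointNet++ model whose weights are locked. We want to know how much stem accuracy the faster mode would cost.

We will perturb the clouds at the instrument's own noise level. Much larger jitter deserves a search when a network is being trained on a few dozen clouds with colour and normals, because it can reduce overfitting, probably by making positions hard to memorise. Here the weights are locked and all 36 clouds serve for evaluation. Nothing is learned from them, so realistic noise is the right choice.

Each original cloud will first be segmented to give a reference score. We will then add independent Gaussian noise with σ = 0.6 mm to every coordinate, retaining colours and labels. The perturbed cloud will pass through the ordinary processing, including normal estimation, just as a fast scan would. We will repeat this with ten random draws per plant.

The primary outcome will be the change in stem F1, averaged within each plant and then across plants. Its confidence interval will come from resampling whole plants. If the loss is acceptable, we will verify it by scanning several new seedlings in both modes before switching.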